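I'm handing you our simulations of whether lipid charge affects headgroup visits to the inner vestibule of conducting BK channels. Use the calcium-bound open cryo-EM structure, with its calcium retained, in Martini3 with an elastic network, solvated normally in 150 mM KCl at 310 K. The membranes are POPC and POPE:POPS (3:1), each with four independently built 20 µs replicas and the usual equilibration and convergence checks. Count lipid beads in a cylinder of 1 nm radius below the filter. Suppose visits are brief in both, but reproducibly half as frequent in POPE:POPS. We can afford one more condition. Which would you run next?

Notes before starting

I have one condition to spend, so I need to know what could produce this halving besides charge. Sampling is an unlikely culprit. Visits are brief, each membrane has 80 µs behind it, and the difference repeats across independent builds. A lipid trapped in the vestibule during setup would give long residence in particular replicas, which isn't the pattern.

The elastic network could restrict the side openings that lipids pass through, and Martini rates aren't literal. But both membranes share the same restrained, calcium-bound structure, so that limits the absolute frequencies without undermining the comparison. The cylinder could also register tails as well as headgroups. That affects what I call a visit, but I can settle it from the existing trajectories.

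What remains is which lipids are actually available to enter. Going from POPC to POPE:POPS adds charge to a quarter of the membrane, but also replaces choline with ethanolamine in the other three quarters. If PS never entered and PE behaved like PC, simple dilution would cut visits by only a quarter. Reaching half needs something more, such as PS crowding the entrances or PE being less willing to leave the bilayer. The latter is plausible because PE packs more tightly and its headgroups interact more strongly with their neighbours. The whole effect could therefore arise without charge.

Changing the salt would leave those explanations entangled. Pure POPE would give a fair comparison with the mixture, but if PE already suppresses visits, there is less room to see what PS does. Adding PS to POPC tests it against my higher baseline with a single substitution.

I'll run POPC:POPS at 3:1, with four 20 µs replicas and everything else unchanged, counting headgroup entries by lipid species in all three sets. A similar halving would implicate the anionic lipid, while a frequency near POPC would point to the PE background. I'm confident in that choice, though I can't yet call the outcome.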